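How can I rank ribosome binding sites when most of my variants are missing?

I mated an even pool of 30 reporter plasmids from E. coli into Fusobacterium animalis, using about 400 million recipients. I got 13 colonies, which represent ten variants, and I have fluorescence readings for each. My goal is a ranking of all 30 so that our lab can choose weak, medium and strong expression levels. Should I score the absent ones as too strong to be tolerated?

No, because chance explains the gaps. Untreated matings yield only 10^-8 to 10^-7 transconjugants per recipient. Recovering all 30 with 95% probability takes about 30 × ln(20 × 30), or 192, independent transconjugants, meaning roughly 2 to 20 billion recipients.

Repeat at that scale, incubating the recipients in 12% ethanol for 15 minutes and washing them before adding donor. This can roughly quadruple efficiency, while a 42°C shock brings no clear gain. Evidence covers just one strain, so check total colonies against an untreated control. Rank the variants once genotyping confirms all 30.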